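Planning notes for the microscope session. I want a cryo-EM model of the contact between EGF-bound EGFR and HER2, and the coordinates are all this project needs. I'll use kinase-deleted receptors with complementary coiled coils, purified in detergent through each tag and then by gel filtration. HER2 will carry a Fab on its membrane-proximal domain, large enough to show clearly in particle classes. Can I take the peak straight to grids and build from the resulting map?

What could be in that peak besides the complex I want? EGF-bound EGFR pairs with itself, and with this sort of preparation about half the dimer particles can be EGFR homodimers. That would matter a great deal for a bulk activity measurement. The instrument would add up both species, and I would have to exclude or correct for the homodimer before putting the heterodimer's name on the number.

But I am only after coordinates. Each particle is imaged individually, and I choose which classes go into the reconstruction. The heterodimer has one EGF and a Fab-marked HER2, while the fully liganded homodimer has two EGFs and no Fab. Classification has plenty to separate them by. Homodimers will cost me some usable particles, and once sorted out they contribute nothing to my map. Whether they are abundant in the tube or enriched by freezing and picking makes no difference to that.

So the ordinary workflow is enough, and I'll keep both dimerization arms native, since I want to see the natural interface.

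1. Run the two affinity steps and gel filtration as planned, and confirm both receptors and the Fab on a gel.
2. Freeze the fresh peak and screen for good ice and a useful spread of views.
3. Collect generously, allowing for a large share of particles to be set aside.
4. Pick broadly and remove junk by 2D classification.
5. Generate several starting models and classify in 3D without imposing symmetry.
6. Keep the classes showing EGF-bound EGFR next to Fab-bound HER2, and refine those.
7. Build and validate the model, and describe the class sizes as particle counts in the methods.

Nothing in this job calls for an extra purification or a solution ratio. I'll book the session and take the peak straight to grids.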